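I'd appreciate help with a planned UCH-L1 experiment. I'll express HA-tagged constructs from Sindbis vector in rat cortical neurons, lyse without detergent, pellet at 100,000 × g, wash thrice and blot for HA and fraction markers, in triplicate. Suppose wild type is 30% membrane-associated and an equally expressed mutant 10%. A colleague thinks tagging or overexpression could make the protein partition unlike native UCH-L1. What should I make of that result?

My first question is whether the tag or the expression level could create a threefold gap between two constructs that share both. Overexpression could saturate membrane binding sites and push the excess into the supernatant. However, the mutant would need to be considerably more abundant for saturation alone to take it from 30% to 10%, and expression is equal. Saturation would more likely lower the wild-type percentage and compress the difference. Native UCH-L1 is also already very abundant in neurons, which makes an enormous fold excess harder to reach.

Next I consider the tag. HA is only nine residues, although its position could matter, since a C-terminal tag would block any lipid modification that needs the native end. Assuming it is in the same place on both constructs, it could shift both baselines, but to create the gap it would have to interact specifically with the mutation. That is possible, but nothing here suggests it.

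Misfolded protein could also pellet at 100,000 × g and pass for membrane-bound material. To explain this result, though, the wild type would have to aggregate much more than the mutant, whereas mutations usually push the other way. Three washes and clean fraction markers would likewise make cytosolic carryover a poor explanation for a 20-point difference.

I would take the result as good evidence that the mutation reduces membrane association by about two thirds, with the altered region contributing directly or through local folding. Your colleague's point applies mainly to treating 30% as the exact native figure, which the comparison does not require. If you want that figure, blot identically prepared fractions from uninfected neurons with anti-UCH-L1. The experiment can go ahead as planned.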